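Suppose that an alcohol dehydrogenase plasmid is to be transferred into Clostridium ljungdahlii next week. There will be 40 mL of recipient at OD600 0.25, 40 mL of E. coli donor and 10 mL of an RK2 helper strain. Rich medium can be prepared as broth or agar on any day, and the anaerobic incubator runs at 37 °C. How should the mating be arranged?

Begin with the physical requirement. DNA passes only between touching cells, and the open choices all determine how much water surrounds them. Suspended cells can move apart, while a surface that soaks up liquid probably packs them into lasting contact.

Here the tempting choices are broth, or a generous suspension on newly poured agar. With this recipient the first is unsuccessful and the second lowers the yield, a loss easily mistaken for toxicity of the cloned gene.

The mating should therefore be crowded and dry. Pour antibiotic-free 1.5% agar early, leave it unsealed and inverted at 37 °C for one to two days, and make it anaerobic. Use all the cells, since transfer is rare. Wash the E. coli in anaerobic medium and combine them with the recipient pellet, keeping the total near 100 µL. Spread, and incubate unbagged for 12–20 hours, allowing the mixture to dry fully.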